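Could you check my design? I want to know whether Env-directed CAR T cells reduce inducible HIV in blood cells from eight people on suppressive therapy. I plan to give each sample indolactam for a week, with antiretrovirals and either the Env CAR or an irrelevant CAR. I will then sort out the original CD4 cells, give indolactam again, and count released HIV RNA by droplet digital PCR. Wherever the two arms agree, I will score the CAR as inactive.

Add two cultures for every donor, one pretreated with vehicle and one with indolactam alone. In about half of donors, indolactam pretreatment by itself reduces the RNA released at the second stimulation. Your CAR arms are fairly matched, but both could sit so low that a real difference would be missed, and that pair alone cannot show that the baseline has fallen.

Sort and re-stimulate all four arms identically, in replicate. Compare indolactam alone with vehicle to identify the affected donors. Then make the most important check: apply the reduction you expect to the irrelevant-CAR count, and ask whether you could resolve it given your background droplets and the scatter between cultures. Halving a handful of positive droplets would be hard to see.

Where that check fails, score agreement between the CAR arms as inconclusive. A repeat with more cells might settle it. Where it passes, even from a lowered baseline, report the difference or its absence as the CAR's added effect on inducible RNA under your regimen.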